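A colony resistant to two drugs shows that two fungal parents, each carrying one resistance, have fused. Yet some mutants fuse normally and give few colonies, probably because the fused cells stop growing or die.

Likewise, a virus may reproduce in a bacterium without spreading through agar enough to make a plaque, so a true host is overlooked. In both, an empty plate has two meanings.

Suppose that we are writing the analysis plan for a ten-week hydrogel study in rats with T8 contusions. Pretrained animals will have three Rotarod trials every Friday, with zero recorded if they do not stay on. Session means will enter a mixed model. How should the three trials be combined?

Our zero also merges two outcomes: lacking the capacity, and missing a further condition for displaying it. Averaging them underestimates the capacity. Where fungi must grow and viruses spread, rats must try, and sparse evidence suggests that a third to a half may not. The resulting noise and diluted differences could conceal a working hydrogel.

No model can recover a distinction that was never recorded. Add an attempt column, with forepaw grasp and effort as the predefined criterion, and allow two retries. Average attempted trials, including zeros from rats that tried but could not support themselves. Thus 60 s, 80 s and a refusal give 70 s, rather than 47 s. Treat sessions without attempts as missing, and prespecify a second model with refusals scored as zero.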